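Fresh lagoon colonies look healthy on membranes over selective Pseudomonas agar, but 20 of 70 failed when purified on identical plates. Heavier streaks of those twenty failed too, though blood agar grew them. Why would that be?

Most likely those twenty are other species that can grow on the membrane but not directly on the agar. The membrane may slow diffusion of the inhibitors, or trapped solids and neighbouring colonies may protect or feed the cells. Growth on blood shows they're alive, and the failed heavy streaks argue against too small an inoculum.

I'd consider the possibilities in this order:

1. They are other species that only tolerate the medium on a filter. Lagoons carry plenty of candidates, including Aeromonas and the more sensitive pseudomonads. If your agar is RAPID'P. aeruginosa, losing roughly a quarter of picks from effluent-like water is unsurprising, and almost all true P. aeruginosa regrow. Identify the failures and exclude any that aren't your target.
2. They are your target, but stressed or unusually sensitive. Stressed cells should regain tolerance after a passage on nonselective agar, while sensitive strains will keep failing. Both belong in your count.
3. The purification plates were harsher, through drying or warmer incubation. This mainly matters if the failures cluster by sleeve or day, and fresh plates at a verified temperature should fix it.

To separate these, make light suspensions of five or six failures from the blood plates. Spot each onto bare selective agar, onto a sterile membrane on the same plate, and onto blood agar. Include a reference strain and one of the fifty successes, and incubate as before.

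Growth on the membrane but not beside it confirms sheltering by the filter. Growth on both suggests temporary stress or a problem with the earlier plates. Growth only on blood suggests they relied on lagoon solids or neighbouring colonies.

Identify all twenty from blood agar, plus some of the fifty, by MALDI-TOF if available, checking first for mixed growth. If P. aeruginosa is the target, oxidase, growth at 42 °C, fluorescence on King's B and acetamide make a reasonable fallback.

In future, keep the selective restreak, with nonselective agar in parallel. On RAPID'P. aeruginosa, blue, green or brown regrowth after a day at 41.5 °C is a cheap confirmation, and failures can be scored negative. That may not hold at other temperatures or on other media, and it doesn't help on mPA-C, so check your identifications before excluding 29% of your picks.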